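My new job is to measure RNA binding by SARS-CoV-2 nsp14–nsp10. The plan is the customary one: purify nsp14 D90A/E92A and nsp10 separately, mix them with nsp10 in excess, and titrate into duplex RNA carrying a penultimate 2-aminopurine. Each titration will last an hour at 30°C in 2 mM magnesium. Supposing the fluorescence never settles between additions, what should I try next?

I am relying on a mutation to separate binding from chemistry. If any turnover survives, lots of protein and a long wait will convert the ligand while I'm trying to measure it. Here, free reporter is over tenfold brighter than incorporated reporter, so slight excision could pass for slow binding. Waiting longer would make that worse, and I'd be fitting an affinity to product formation. Repurifying to remove RNase might achieve nothing either.

Whether this mutant is completely inactive is unsettled. With nsp10, it can produce a delayed, gradual rise from this very reporter. Other groups detect no cleavage by FRET or gel despite generous enzyme, and the reason is untested.

So I'd next test my own preparation for cutting. I'd give 10 µM RNA either buffer, 0.1 µM mutant, 1 µM nsp10 or both proteins, and record for at least the full hour. One protein matching the mixture would point to contamination. A rise confined to the mixture would favour catalysis by the complex, with stray wild type still possible. Then I'd run the RNA from my highest titration point on a gel, to see whether it stays intact.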